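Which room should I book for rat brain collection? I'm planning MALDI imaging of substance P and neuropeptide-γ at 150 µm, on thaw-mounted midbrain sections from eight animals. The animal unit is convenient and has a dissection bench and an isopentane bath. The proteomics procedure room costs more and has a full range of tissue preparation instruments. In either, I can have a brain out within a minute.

Best answer: The first room lets you suspend the sample's reactions but gives you no way to end them. When reactants remain together and functional, what you finally measure includes whatever they did in the meantime. People timing the bonding of SpyCatcher protein to its partner tag meet this too: stored gel samples can show extra coupling despite boiling, possibly because the protein regains its fold.

For you, peptidases will be cutting until the tissue is solid, and probably once more on the slide. Substance P will read low, its fragments high, and neuropeptide-γ may look absent altogether.

Book the proteomics room, after confirming that it has a conductive heat stabilizer, because snap-freezing at one minute isn't enough for labile peptides. Preheat to 95 °C, load the brain whole and unfrozen, and begin the structure-preserving program within a minute of decapitation. This inactivation is permanent. Freeze once the cycle ends. Many intact peptides come out two to six times stronger, and the small voids won't trouble you at 150 µm.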